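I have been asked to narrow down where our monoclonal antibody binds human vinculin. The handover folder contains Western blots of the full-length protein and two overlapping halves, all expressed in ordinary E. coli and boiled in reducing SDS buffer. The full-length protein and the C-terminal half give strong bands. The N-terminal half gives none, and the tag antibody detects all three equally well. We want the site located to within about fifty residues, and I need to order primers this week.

Can I set aside the blank half? With a glycan-reactive antibody on folded glycoprotein fragments, I would not. Such an antibody can miss a large piece yet bind a domain inside it, possibly because the boundaries alter exposure or glycan processing. That would call for testing every domain, removing each glycosylation site and confirming in the intact antigen.

Here, though, the antibody binds denatured bacterial protein. Ordinary E. coli adds no N-linked glycans, so the antibody needs none, and the unfolded halves have little structure left to hide a site. This looks like a linear peptide epitope. The tag signal also shows that the blank half reached the membrane, so I can take its result at face value.

I will subdivide the C-terminal half as usual. I will order primers for pieces of about fifty residues, overlapping by twenty, and express them on a common fusion partner. They will go on the same kind of blot, alongside full-length vinculin and the partner alone. The reactive pieces will define the interval.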